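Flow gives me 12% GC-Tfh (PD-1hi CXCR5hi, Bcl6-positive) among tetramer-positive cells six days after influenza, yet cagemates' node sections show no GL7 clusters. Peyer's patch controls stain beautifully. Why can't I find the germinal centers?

You're most likely looking too early. T cells upregulate Bcl6, CXCR5 and PD-1 before germinal centers form, so day 6 cells can fill a "GC-Tfh" gate while still in the T zone or at the T-B border. They score as Bcl6-positive, but the highest levels come later, with B cell interactions. After influenza, GCs usually become obvious around days 10 to 14. Your Peyer's patches have them constantly and show that the stain works.

Repeat at days 10 and 14, keeping a day 6 group for comparison. Stain for IgD, GL7 or Bcl6, CD4 and CD21/35, and look for IgD-negative patches on the follicular dendritic cell network. Spare day 6 sections may already show Bcl6-positive T cells at the follicle edges.

The quickest cross-check is flow for B220+ IgD-low Fas+ GL7+ CD38-low cells in the suspension you use for tetramers. Include Bcl6, since recently activated B cells also express GL7. Few GC B cells at day 6 would support the timing explanation.

If they're plentiful, suspect sampling, because small GCs are easily missed. Take sections every 50 to 100 µm through the node, and make sure it's the mediastinal node, assuming intranasal infection. Check that the sectioned mice lost weight like their cagemates, too, since delivery varies.

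I'd call that 12% early Tfh, reserving GC-Tfh for when GCs are present and the gate's Bcl6 MFI clearly exceeds that of intermediate PD-1+ CXCR5+ cells. Expect similar MFIs at day 6 and a wide gap by day 14. That pattern may not hold everywhere, so check it, starting with your existing files.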